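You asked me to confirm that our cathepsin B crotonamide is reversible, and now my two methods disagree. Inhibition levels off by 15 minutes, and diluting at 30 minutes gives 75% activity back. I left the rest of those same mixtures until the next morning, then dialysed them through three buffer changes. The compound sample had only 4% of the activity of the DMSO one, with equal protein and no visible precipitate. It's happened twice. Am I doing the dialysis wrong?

Your dialysis is probably fine, since the DMSO sample survived it. The two methods tested very different exposure times, and my best bet is reversible binding followed by slow, effectively irreversible reaction. Crotonamides are weak electrophiles, so inhibition can plateau while covalent adduct accumulates over hours. Bound enzyme is inactive either way, so the plateau can't tell you when to dilute. The missing 25% at 30 minutes could be early adduct or residual inhibition after dilution.

1. Dilute aliquots of one mixture 100-fold at 30 minutes, 2 hours, 6 hours and overnight, each against an equally aged DMSO control. Recovery falling towards zero would support slow inactivation.
2. Start dialysis at both 30 minutes and the next morning. If only the early sample recovers, exposure time explains it. If dilution restores activity but dialysis doesn't at the same time point, suspect retained compound and try spin desalting.
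3. Give all samples fresh DTT before assaying, because the catalytic cysteine can oxidise overnight.
4. Get intact masses at the early and late times. An adduct matching the compound's full mass supports Michael addition, whereas gains of 32 or 48 Da suggest irreversible oxidation. Another mass could mean a reactive impurity or breakdown product, so repeat with repurified material.

For now, I'd provisionally report it as a slow irreversible inactivator, with 75% recovery on dilution at 30 minutes and 4% on dialysis after overnight exposure.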